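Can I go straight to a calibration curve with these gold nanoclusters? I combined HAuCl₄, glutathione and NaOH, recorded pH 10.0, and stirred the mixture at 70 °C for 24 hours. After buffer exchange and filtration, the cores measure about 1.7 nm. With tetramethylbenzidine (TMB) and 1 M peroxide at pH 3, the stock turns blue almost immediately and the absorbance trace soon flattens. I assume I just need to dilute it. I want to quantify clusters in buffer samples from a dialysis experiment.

Yes, dilute the stock and build your curve.

The time to reconsider a preparation is when someone has borrowed the luminescent cluster recipe and heated gold and glutathione at their natural pH of about 2. That gives normal-looking material with roughly a thirtieth of the activity available from alkaline growth. You recorded pH 10.0 before heating, so that loss does not apply, and you have no reason to remake the batch. Your acidic readout is also appropriate.

A trace that rises immediately and then flattens is what you would expect from too much catalyst. The linear portion passes before you can record it, so proceed in the ordinary way.

1. Determine the gold concentration of the purified stock, for example by elemental analysis. Some material is lost during cleanup, so the starting amount is only an estimate.
2. Make tenfold dilutions to locate a range with straight early traces. Prepare a twofold series across that range, using the same buffer as your dialysis samples.
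3. Set up replicate wells for standards, unknowns and cluster-free blanks. Keep the TMB concentration, sample volume and temperature constant, and check that the complete mixture stays near pH 3.
4. Add peroxide last, to 1 M, and immediately begin recording at 652 nm.
5. Fit the initial linear portion of each trace. Calculate net rate as the sample slope minus the blank slope.
6. Plot net rate against gold concentration and fit the range where they are proportional. Read your unknowns from that line, multiply by their dilution factors, and rerun any that exceed the range at a greater dilution.

As a quick check, halving the concentration should halve the net rate. Use the same cluster batch for the standards and the dialysis experiment, so that a given slope represents the same amount of gold in both.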